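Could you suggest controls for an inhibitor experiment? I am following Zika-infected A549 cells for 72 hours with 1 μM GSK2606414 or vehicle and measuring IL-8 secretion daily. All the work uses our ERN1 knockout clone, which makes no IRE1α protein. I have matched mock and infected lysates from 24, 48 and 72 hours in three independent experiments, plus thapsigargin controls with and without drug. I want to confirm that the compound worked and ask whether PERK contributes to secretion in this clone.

The usual PERK-centered validation suits your experiment. In ordinary Zika-infected A549 cells, this compound can also partly lower IRE1α phosphorylation at 48 and 72 hours, which makes a late phenotype hard to assign to one sensor. Your clone has no IRE1α, so a difference between drug and vehicle cannot arise that way. You do not need a phospho-IRE1α time course or a titration to separate the two sensors.

1. Start with the thapsigargin controls. Stress should shift PERK to a slower-migrating band, and the drug should prevent that shift. This establishes that your gel can resolve the change.

2. Blot mock and infected lysates from all three days for PERK and a loading control. Look for the shift in infected cells given vehicle and its loss in those given drug. This is your main evidence of inhibition.

3. Measure phosphorylated and total eIF2α. With R as the phosphorylated signal divided by the total, percent inhibition is 100 × (1 − R with drug / R with vehicle). Test the paired log ratios across your three experiments. Other kinases also act on eIF2α, so a remaining signal does not mean that the compound failed.

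4. Use ATF4 or CHOP only at times when infected vehicle controls show them, since both can fade while PERK remains phosphorylated.

5. Check viability so that cell loss is not mistaken for reduced secretion. If you intend to say that ATF6 is spared, check its cleavage too.

6. Compare IL-8 between drug and vehicle separately for each day, pairing by experiment and using the mock cultures to identify effects unrelated to infection.

If PERK is blocked and secretion changes in healthy cells, you can report support for a PERK contribution in this clone, with the ordinary caution that applies to any single inhibitor.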